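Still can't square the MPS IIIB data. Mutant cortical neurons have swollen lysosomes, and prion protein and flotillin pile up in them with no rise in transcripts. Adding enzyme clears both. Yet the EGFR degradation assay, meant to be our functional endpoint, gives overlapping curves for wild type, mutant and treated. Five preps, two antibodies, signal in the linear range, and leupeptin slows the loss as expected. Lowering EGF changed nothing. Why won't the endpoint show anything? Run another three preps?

I wouldn't run another three. Five preps with linear detection and a working leupeptin control make a credible negative result. Most likely, EGFR degradation really is normal in these cultures, and it is the wrong endpoint for this defect. Neurons with lysosomal storage can degrade one receptor normally while failing to clear another, and a spared receptor gives the enzyme nothing to rescue.

That fits your other data. Prion protein and flotillin both associate with cholesterol- and sphingolipid-rich membranes, and MPS IIIB causes secondary ganglioside and cholesterol storage that could trap them. Activated EGFR is sorted by ubiquitin and ESCRT, and its band disappears after the first few cuts. Lysosomes could therefore handle it normally while clearing raft components poorly, though the raft explanation is unproven. Leupeptin shows that the assay detects protease inhibition, which your mutant may not have.

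The other possibility worth checking is that you are measuring the wrong cells. In cortical cultures, much of the EGFR is in astrocytes and progenitors, which could mask a neuronal defect. Stain spare coverslips for EGFR, MAP2 and GFAP. If it is mostly glial, the blot says little about neurons, while neuronal staining would support cargo selectivity. Either way, I'd change endpoints.

Put the next preps into prion protein turnover, since accumulation alone does not prove slower degradation. Label the surface with about 0.5 mg/ml non-cleavable sulfo-NHS-biotin on ice, chase for 0, 6, 24 and 48 hours, then pull down with streptavidin and blot. Compare wild type, mutant and enzyme-treated mutant, each normalized to time zero, with a leupeptin control. Save the medium, because shedding can look like degradation, and use PNGase F to collapse the glycoforms for quantification. Flotillin is on the cytosolic face, so it would need metabolic labelling.

Slower loss that enzyme corrects would give you your functional endpoint. If the chase is too noisy, quantify prion protein and flotillin within neuronal LAMP1 compartments over time after adding enzyme, alongside heparan sulfate.

For a ligand-triggered alternative, try the coxsackievirus and adenovirus receptor (CAR), which enters through rafts. Bind 200 ng/ml canine adenovirus type 2 fiber knob for 15 minutes at 4°C, switch to ligand-free medium at 37°C and blot at 0, 0.5 and 2 hours, adjusting until wild type shows clear loss. CAR may be spared in MPS IIIB, so pilot all three groups first. If it persists, co-stain with LAMP1 to see whether it reaches lysosomes.

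Keep the EGFR curves in the paper as evidence that degradation in these cultures has not failed globally.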